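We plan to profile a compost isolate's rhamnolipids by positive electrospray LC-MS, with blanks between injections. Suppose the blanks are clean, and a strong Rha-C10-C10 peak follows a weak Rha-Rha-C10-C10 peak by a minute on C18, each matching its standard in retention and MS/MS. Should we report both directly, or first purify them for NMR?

Carryover is the obvious worry with a weak peak, but clean blanks would dispose of it.

You would be identifying two related molecules with a technique that can alter them, and such techniques can manufacture an apparent relative. In PCR, strands from two splice variants can pair into hybrids that pass for additional variants. In electrospray, a mono-rhamnolipid can give a weak di-rhamnolipid ion, probably by picking up loose rhamnose.

That requires the mono-rhamnolipid to be in the source at the time, so the false ion shares its peak. Your heavier compound would arrive a minute beforehand, where the authentic standard does. Nothing happening after the column can create that separation.

Report both directly. Use the sodium adduct traces at m/z 527.3191 and 673.3770, take each compound from its own peak, and cite the matches to your standards. You don't need purification or NMR.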